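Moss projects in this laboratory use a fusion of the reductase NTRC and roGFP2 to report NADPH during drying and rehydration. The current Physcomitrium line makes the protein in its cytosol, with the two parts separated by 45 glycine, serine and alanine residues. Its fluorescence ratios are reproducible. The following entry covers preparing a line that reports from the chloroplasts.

Stromal ratios arise only from sensor that has crossed the chloroplast envelope, and a long linker can prevent accumulation there despite good cytosolic performance.

1. Trim the linker to 30 residues when adding the transit peptide, because this length allows targeting while retaining the NADPH response.
2. Build the untrimmed fusion with an identical peptide, so that only the linker differs. Postpone stronger peptides and new compositions, whose benefit is unknown.
3. Check overlap with chlorophyll and responsiveness to NADPH before choosing a line, because the evidence is narrow and may not extend to moss.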